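A reagent added to remove one contribution to a signal may change another, and subtraction can't tell you that it has. Take honey. Microbiologists add catalase to destroy its peroxide, and see how much antibacterial activity disappears. But catalase can also blunt methylglyoxal, a separate antibacterial compound, so peroxide looks more important than it is.

Or take fucoidan, used to block receptors through which macrophages swallow coated nanoparticles. At high doses in serum-free medium, it can boost uptake of uncoated ones. Nobody knows why, but the receptors can then look less important than they are. The errors are opposite, yet both come from a baseline that moved.

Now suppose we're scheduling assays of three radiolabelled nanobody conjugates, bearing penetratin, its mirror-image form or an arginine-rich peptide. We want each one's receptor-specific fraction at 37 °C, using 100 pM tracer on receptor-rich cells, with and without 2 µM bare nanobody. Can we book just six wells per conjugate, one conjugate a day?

Ask what our baseline is. It's conjugate clinging to cells without the receptor's help, our equivalent of methylglyoxal. And this system goes the way honey does: bare nanobody can reduce the penetratin conjugate's binding to supposedly receptor-negative cells, possibly because the nanobody helps it cling. Six wells could flatter its specificity and misrank the three.

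So what you can block isn't necessarily receptor binding, and it isn't a guaranteed floor either. Book twelve wells per conjugate: triplicates of positive and negative cells, each with and without blocker, side by side. Use a knockout of the same line if you can. Don't borrow one day's correction for the next, because peptides, even mirror images, differ in blockability. For each conjugate, estimate specific binding by taking its negative-cell drop away from its positive-cell drop, and only then divide by total binding on the positive cells.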